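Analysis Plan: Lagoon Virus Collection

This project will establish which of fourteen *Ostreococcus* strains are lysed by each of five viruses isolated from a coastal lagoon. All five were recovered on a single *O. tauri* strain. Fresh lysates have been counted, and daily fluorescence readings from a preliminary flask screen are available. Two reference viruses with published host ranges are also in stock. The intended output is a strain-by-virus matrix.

**Design.** Each pair will be assayed in both liquid and soft agarose, since flasks alone could miss around half of the plate positives on less susceptible strains. Plates occasionally miss lysis too. Lysates, starters, illumination and temperature will be matched. Reference viruses will be rerun because published patterns may no longer hold.

**Outcomes.** Three matrices will be reported.

1. Plate lysis will be graded strong, small or turbid, or absent, seven days after duplicate 3 µl spots are placed on exponentially growing cells in 0.15% agarose.
2. Liquid lysis will be judged from complete fifteen-day curves of infected/control fluorescence, starting from about 10^6 cells and 10^7 particles per ml.
3. Production will be ln(final/initial particle concentration), with increases confirmed by titration on the isolation host against a cell-free control.

**Interpretation.** Discordant pairs will be repeated across dilutions, with discrete plaques at high dilution indicating propagation. Persistent discordance will be labelled assay-dependent, and two negatives will mean no detected lysis. We will apply no correction factor, because evidence on the effect's size is limited and its cause is unresolved.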